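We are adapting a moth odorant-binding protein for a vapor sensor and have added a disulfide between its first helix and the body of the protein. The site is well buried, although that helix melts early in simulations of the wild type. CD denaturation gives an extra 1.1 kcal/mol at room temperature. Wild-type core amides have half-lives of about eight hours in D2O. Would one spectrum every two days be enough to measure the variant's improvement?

The telling detail is that the first helix melts early in your simulations. A buried site can still lie outside the slow-exchanging core, so check whether that helix is poorly protected in the wild type.

If it is, the sixfold slowing implied by CD is probably an upper limit. Ellipticity includes independently fraying helices, whereas the slowest amides report on whatever opens last. Your variant's core could exchange almost as fast as before and lose nearly all its signal by day two.

Give both proteins identical schedules under the CD solution conditions, and check for dimers. Collect frequent two-dimensional spectra between 2 and 24 hours, aiming for rates good to 5%. Start with quick one-dimensional spectra, since fast amides beside the disulfide may change more. This behavior is not widely documented, so keep points at two and five days in case CD is right.

For each amide, calculate PF = k_intrinsic/k_observed. In the EX2 regime, RT ln(PF_variant/PF_wild-type) for the most protected sites gives the global gain. List first-helix sites separately.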